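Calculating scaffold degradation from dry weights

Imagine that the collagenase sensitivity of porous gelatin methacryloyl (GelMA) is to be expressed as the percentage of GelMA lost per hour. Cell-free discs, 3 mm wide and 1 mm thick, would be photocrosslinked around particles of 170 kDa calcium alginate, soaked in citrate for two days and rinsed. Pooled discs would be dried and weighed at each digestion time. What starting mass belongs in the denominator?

Taking the whole starting weight as GelMA risks counting alginate too. Such discs retain 170 kDa alginate after two days in citrate, although free gels dissolve within 20 minutes. Because labs' results differ, leach discs containing fluorescein-labeled alginate beside alginate-free blanks. Confirm that they start brighter, then compare centers at unchanged settings.

If signal persists, retest with 16 kDa alginate, which clears such discs in 48 hours by fluorescence. Make it by stirring a covered 20 mg/mL solution at 80 °C for three days, dialyzing (3.5 kDa cutoff) and freeze-drying. Take your denominator from discs whose preparation reaches the blank.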